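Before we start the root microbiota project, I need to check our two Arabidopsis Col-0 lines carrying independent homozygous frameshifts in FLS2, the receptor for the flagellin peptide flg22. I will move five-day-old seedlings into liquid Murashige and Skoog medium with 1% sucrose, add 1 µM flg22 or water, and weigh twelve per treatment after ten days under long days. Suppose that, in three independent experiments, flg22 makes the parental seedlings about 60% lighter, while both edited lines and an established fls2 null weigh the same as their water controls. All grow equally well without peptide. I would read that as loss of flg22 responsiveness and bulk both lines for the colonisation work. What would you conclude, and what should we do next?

Your reading depends on whether a seedling could keep its full weight in flg22 while still being able to respond to it.

The peptide goes into the medium first, where it might be inactive or degrade over ten days. However, the parental seedlings end up 60% lighter under the same conditions in three experiments, so enough active peptide reached the plants. That also shows that the sucrose and liquid culture did not mask the response. A toxic contaminant could have arrived with the peptide, but it should have stunted the established null as well, and it did not.

Next the peptide meets the receptor. A frameshift can sometimes leave a functional product through altered splicing or a downstream start. Yet 1 µM is, from general knowledge of this system, far above the concentration needed to activate FLS2, and ten days gives a weak receptor ample opportunity to affect growth. Both lines behave like the null, so there is no sign of meaningful residual activity.

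Finally the seedlings are weighed. Sickly lines might have little growth left to inhibit, but all yours grow equally well in water. An unrelated mutation could block the response, but it would have to occur in two independent lines and happen to mimic loss of the very gene you edited. Twelve seedlings per treatment, repeated three times, is also ample for distinguishing a 60% reduction from none.

Could whole-seedling weight conceal a response retained in the roots, where you will be working? The roots were bathed in peptide and carry the same homozygous lesions, and their perception of flg22 is known to depend on the same receptor, so that concern has little support. The plants should still detect other microbial signals, but your claim is only about flg22.

I would conclude with high confidence that both lines have lost flg22 responsiveness, as expected from disrupting FLS2. Bulk them both and proceed to the colonisation work.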